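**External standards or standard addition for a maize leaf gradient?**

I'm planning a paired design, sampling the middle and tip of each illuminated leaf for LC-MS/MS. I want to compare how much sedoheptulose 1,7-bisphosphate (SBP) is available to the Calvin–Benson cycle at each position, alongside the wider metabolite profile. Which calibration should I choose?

Use standard addition if matrix effects demand it, but neither option measures availability. In maize, much of the SBP signal can go unlabelled in ¹³CO₂, so a perfectly calibrated amount can exceed what is cycling. Pairing does not guarantee that this cancels.

Analyse your gradient including and excluding SBP, and believe what agrees. For SBP itself, feed ¹³CO₂ and compare its labelling with neighbouring intermediates at both positions after 30 and 60 minutes. Use totals if they match. If you cannot label, present the SBP conclusion as unvalidated.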